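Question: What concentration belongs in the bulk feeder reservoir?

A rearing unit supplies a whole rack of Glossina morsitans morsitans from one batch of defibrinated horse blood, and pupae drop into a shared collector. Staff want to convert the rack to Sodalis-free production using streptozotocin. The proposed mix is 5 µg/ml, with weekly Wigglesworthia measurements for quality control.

Remedy: Mix every batch at 0.5 µg/ml, treat continuously from emergence, and test the next generation for Sodalis. Collect each age group's pupae separately, since new females' first larvae can conceal older females' failure. Check output per living female against untreated flies through the second cycle, as this dose is documented in only one colony.

Reason: Anything from 2.5 to 20 µg/ml makes ovaries degenerate and shuts down production after one cycle. Wigglesworthia levels do not fall, so the proposed quality control would approve a sterile rack.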